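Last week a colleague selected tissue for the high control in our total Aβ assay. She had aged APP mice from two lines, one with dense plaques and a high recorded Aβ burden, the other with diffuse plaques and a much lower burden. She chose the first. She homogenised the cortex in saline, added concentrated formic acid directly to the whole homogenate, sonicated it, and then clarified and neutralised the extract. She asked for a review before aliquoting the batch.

Her choice is sound. Total burden can be a poor guide when a saline homogenate is spun at 16,000 g, because dense cores pellet while diffuse plaque fragments probably stay suspended. A line with less Aβ can then give more aggregate signal, only to lose its lead at 100,000 g.

Here, formic acid went in before any spin, dissolving compact and diffuse deposits alike. Nothing was sorted by plaque compactness, so the greater burden should give the greater yield. She should dilute the extract into the assay's range and aliquot it as planned.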